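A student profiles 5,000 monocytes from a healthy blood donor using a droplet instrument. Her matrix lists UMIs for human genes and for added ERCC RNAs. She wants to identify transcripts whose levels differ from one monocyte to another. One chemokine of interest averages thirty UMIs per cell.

**1. Should she estimate technical noise by fitting the ERCCs?**

No. Droplet spike-ins can fluctuate far more than endogenous RNA, which shows nearly Poisson noise at a given depth. A needless dispersion of 0.1 would quadruple her chemokine's baseline. Fitting the human genes would instead count biology as noise.

**2. What should she calculate?**

She discards the spike-ins and finds each cell's remaining total, N_i. For gene counts k_i across n cells, she calculates M = Σk_i/ΣN_i and V = ΣN_i(k_i/N_i − M)²/(n − 1). Sampling alone gives V/M near one. Repeated draws from Poisson(N_i × M) supply null ratios for controlling false discoveries. Her chemokine should also exceed about 1 + 0.01 × 30 = 1.3 to allow for residual noise.

**3. How far can she trust this?**

Support is limited and varies among laboratories. She should verify that scarce transcripts, and ideally a uniform RNA sample, track V = M on a log-log plot. High ERCC ratios do not justify lifting that line. Excess in monocytes may still partly reflect lysis.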